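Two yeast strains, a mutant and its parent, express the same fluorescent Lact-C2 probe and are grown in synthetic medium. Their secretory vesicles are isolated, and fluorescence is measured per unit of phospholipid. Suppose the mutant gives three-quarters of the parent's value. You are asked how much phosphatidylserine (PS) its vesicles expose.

**1. Most people would divide mutant by parent and answer 75%. Why is that unsafe?**

Vesicles fluoresce even without PS, and division does not cancel this background.

**2. What should you do instead?**

Measure PS-free cho1Δ vesicles carrying the same probe, growing all strains in the same ethanolamine-supplemented medium. Calculate (mutant − cho1Δ) / (parent − cho1Δ).

**3. How much could the answer change?**

In synthetic medium, background may reach two-thirds of the parent's signal, leaving only 25% of normal exposure here. Evidence for that level is limited, so use your own control.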